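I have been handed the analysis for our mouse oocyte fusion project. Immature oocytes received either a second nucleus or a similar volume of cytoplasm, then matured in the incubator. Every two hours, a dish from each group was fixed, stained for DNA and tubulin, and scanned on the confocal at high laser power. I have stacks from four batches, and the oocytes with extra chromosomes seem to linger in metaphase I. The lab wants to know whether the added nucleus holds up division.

That laser power makes me pause. If these were movies of living oocytes, the added nucleus might make them less tolerant of imaging, and identically filmed shams would not rule that out. I would need both groups matured without filming. But every oocyte here was fixed before it reached the confocal, so the scan cannot have changed how far it got. The ordinary comparison stands. I will score stages blind, calculate the sham minus recipient proportion past metaphase I at each time within each batch, and report the mean differences with confidence intervals.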